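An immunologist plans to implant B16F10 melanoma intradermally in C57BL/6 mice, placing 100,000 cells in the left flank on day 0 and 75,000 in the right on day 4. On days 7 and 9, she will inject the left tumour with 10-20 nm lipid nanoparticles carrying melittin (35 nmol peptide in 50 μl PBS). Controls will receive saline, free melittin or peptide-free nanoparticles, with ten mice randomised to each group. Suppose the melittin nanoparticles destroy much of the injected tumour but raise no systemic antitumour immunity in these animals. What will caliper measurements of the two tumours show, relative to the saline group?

The misleading outcome here would be a smaller right tumour that you credited to immunity. Direct delivery of melittin could produce that with every control looking fine, since particles of 10-20 nm can leave the injection site, whereas free melittin binds locally and empty particles carry nothing lytic.

For that to happen, a cytotoxic concentration must reach the opposite flank. Lymph from the left tumour drains mainly to nodes on the same side, so the practical route is through blood, with dilution, lipoprotein exchange and liver uptake along the way. As a rough estimate, if a third of the 35 nmol escaped and the right tumour accumulated a few percent of that per gram, it would see a few tenths of a micromolar. Free melittin generally kills at low micromolar concentrations, and lipid-bound peptide is less potent. The right implant is also only three to five days old at dosing, with little blood supply of its own. Some particles may arrive, but two doses are unlikely to slow its growth measurably.

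Destroying the first tumour could also release a restraint on the second, making it grow faster. That would require substantial suppression in the saline mice, which is unlikely from a small, poorly immunogenic B16F10 tumour with a four-day head start. On the injected side, calipers will count swelling and scab as tumour, which may obscure killing for a few days, but hardly once the saline tumours expand.

Expect the injected left tumours to be clearly smaller than in the saline group, possibly regrowing later from surviving margins, while the right tumours grow at about the same rate as the saline group's right tumours. Compared on the same days, the measurements should show local control with no distant effect.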